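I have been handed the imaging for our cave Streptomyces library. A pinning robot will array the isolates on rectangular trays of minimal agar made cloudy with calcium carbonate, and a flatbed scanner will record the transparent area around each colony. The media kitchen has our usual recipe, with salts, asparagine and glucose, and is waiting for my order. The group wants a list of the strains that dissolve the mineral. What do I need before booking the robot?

Every tray would contain glucose, and that worries me. Although sugar can help cave Streptomyces clear dilute nutrient agar, it can suppress clearing on minimal medium, so I might miss most dissolvers. No scanner can find a halo that never formed. I will order sugar-free minimal agar with 2 g/l CaCO₃ as my main screen, plus matching trays with 5 g/l glucose. Every isolate goes on both for four weeks at 28°C, and clearing on either counts. Evidence for suppression is narrow, but my pairs will show whether it happens here.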